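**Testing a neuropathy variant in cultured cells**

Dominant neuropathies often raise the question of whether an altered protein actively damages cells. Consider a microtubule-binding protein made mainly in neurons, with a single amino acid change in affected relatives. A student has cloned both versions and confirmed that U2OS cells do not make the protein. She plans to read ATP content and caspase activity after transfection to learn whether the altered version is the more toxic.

Most people would transfect the two constructs at matched expression and compare cell death. Yet the host may make a paralog that performs the same task. Extra wild type could then become toxic too, erasing a real difference between the alleles.

Check for such paralogs first. If none is appreciably expressed, the simple comparison will do. Otherwise, treat cells with control or paralog siRNA, and a day later give each group empty vector, wild type or variant. Use a knockdown that vector-treated cells tolerate, and verify depletion and equal construct expression at harvest. Express each reading relative to vector under the same siRNA, then test the construct-by-siRNA interaction across independent experiments.

The telling pattern is that depletion makes wild type harmless while the variant goes on killing. This points to toxic gain of function, since a protein that was simply inactive would behave like vector. Repeat with a second siRNA and confirm in patient-derived cells. Support for this effect is limited to one variant in one line, so test for it without assuming it.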